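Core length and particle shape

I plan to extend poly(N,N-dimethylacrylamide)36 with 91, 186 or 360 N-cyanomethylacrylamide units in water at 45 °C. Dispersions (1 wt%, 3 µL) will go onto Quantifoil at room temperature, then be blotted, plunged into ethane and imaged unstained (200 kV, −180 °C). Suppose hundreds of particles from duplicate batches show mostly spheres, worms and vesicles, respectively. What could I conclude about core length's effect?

I start with what packing would predict. With the stabilising block fixed at 36 units, a longer core adds volume per chain and favours a less curved interface. Spheres, then worms, then vesicles is the expected order.

Could the grid have produced that sequence? Blotting can align or break worms, and thin ice can flatten vesicles or exclude the largest ones. That could noticeably bias dimensions and proportions. To overturn the trend, though, it would have to create or select a different dominant shape for each composition, in both batches. Brief blotting is very unlikely to turn solid spheres into closed, hollow membranes, and vitrification is too fast for these long chains to reorganise. There is no stain or deliberate drying to distort them either.

I also wonder about cooling and dilution before freezing, since this core becomes more soluble when hot. Going from 45 °C to room temperature makes it less soluble and less mobile, so I expect the assemblies to survive at 1 wt%. I would simply state the imaging conditions with the result.

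I would conclude that, at this stabiliser length and under these preparation conditions, lengthening the core from 91 to 186 to 360 units shifts the dominant morphology from spheres to worms to vesicles, consistent with an increasing packing parameter. The transitions are bracketed between 91 and 186 units and between 186 and 360 units. I would treat shape percentages and vesicle diameters as approximate, but trust the sequence.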